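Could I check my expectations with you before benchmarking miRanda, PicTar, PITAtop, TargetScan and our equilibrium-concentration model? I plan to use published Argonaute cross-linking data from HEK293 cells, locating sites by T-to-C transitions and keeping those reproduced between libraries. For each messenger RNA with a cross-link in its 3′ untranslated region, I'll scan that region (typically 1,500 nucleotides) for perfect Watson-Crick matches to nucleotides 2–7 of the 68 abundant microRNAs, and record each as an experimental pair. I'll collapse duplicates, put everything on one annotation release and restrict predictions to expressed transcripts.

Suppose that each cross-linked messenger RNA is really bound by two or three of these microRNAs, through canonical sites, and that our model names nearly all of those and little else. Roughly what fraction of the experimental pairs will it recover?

Let's start with what seed matching relies on. In cross-linking work, it assigns microRNAs to short fragments, a few tens of nucleotides around the cross-link. A six-letter match is informative there because it seldom occurs by chance in so little sequence. A whole 3′ untranslated region lacks that property, and by scanning it we discard the position that the experiment measured.

We can size this roughly. A given hexamer appears once per 4,096 nucleotides, so 1,500 nucleotides give about 0.37 matches per microRNA, or a 31% chance of at least one. Across 68 microRNAs, that makes about 21 distinct chance pairs per messenger RNA, against two or three real ones. Base composition and shared family seeds will shift the numbers, but hardly close that gap. Reproducibility between libraries won't help, because the same transcript yields the same chance matches every time.

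We might blame the six-nucleotide seed, and it does contribute. However, seven nucleotides would still give about six chance pairs, holding recovery near 30% while dropping real six-nucleotide sites. The larger problem is the length searched. In a 40-nucleotide window, we expect only about 0.6 chance hexamer matches across all 68 microRNAs.

So our nearly perfect model would recover roughly 10–15% of the experimental pairs, two or three out of about 23. Its precision would look excellent, but its sensitivity would look poor, and a tool that lists seed matches indiscriminately would beat it on recovery. We should instead assign pairs only within about 40 nucleotides centred on each reproducible cross-link, group microRNAs sharing a seed, and estimate the remaining background with shuffled seeds or uncross-linked windows from the same regions.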